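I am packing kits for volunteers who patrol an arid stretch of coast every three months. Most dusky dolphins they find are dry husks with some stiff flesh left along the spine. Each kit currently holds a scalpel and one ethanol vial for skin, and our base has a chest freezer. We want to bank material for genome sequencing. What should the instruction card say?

The most useful change is a bag for muscle. Dried hide looks sound and generally supplies more and cleaner DNA, but the flesh beneath can preserve longer strands, probably because it is shielded from sunlight. I would print these instructions for mummified animals:

1. Record the carcass as stage 5, meaning mummified.
2. Open the back below and behind the dorsal fin, and cut out several pieces of deep muscle. Be generous, because each may yield little DNA.
3. Seal them in the bag and add no ethanol.
4. Place a piece of skin in the vial of 96% ethanol.
5. Get the bag into the freezer at −20 °C as soon as possible.

Explain that muscle left in ethanol on a shelf may lose its advantage. Chilled ethanol is untested for this purpose.

At the lab, grade the bank by fragment size, because a concentrated extract can still be badly degraded. Experience elsewhere is mixed, so run paired skin and muscle extracts from your first few carcasses on a gel before making the card permanent.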